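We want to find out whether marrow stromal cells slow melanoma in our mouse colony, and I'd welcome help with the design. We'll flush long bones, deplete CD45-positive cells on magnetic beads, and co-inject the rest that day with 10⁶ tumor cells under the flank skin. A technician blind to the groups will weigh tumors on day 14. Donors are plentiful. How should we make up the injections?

People often worry about biased tumor measurements, but your blinded weighing covers that.

The open decision is how much to give, and an ample supply invites starting big and going bigger. That strategy finds an effect only if it survives at high doses. With a living preparation it may not, and then every escalation takes you further from the answer. For you, starting big would mean matching or exceeding the million tumor cells, and you could finish by calling suppressive stroma inactive.

These cells can hold tumors back clearly when outnumbered ten to one, yet only slightly at equal numbers, and undetectably when they outnumber tumor cells two to one. The mechanism is unknown and the record across labs is mixed, so build the check into your design.

Make your main injection 10⁵ stromal cells plus 10⁶ melanoma cells. Compare it with 0, 10⁶ and 2 × 10⁶ stromal cells, in equal volumes and about twelve mice per group. Consider 3 × 10⁴ as well, since the optimum could be lower still. Then repeat the best dose independently, including an equal number of CD45-positive cells as a specificity control.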